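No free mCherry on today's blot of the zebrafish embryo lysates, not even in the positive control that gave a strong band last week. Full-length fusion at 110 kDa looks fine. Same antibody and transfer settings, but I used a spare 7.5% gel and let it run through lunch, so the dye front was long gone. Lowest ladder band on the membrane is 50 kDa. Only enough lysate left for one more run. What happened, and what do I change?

The free mCherry almost certainly ran off the bottom of the gel. At about 27 kDa it travels at or near the dye front on a 7.5% gel, and your ladder shows that everything much below 50 kDa is gone. The good 110 kDa band says the antibody and detection worked, so this blot tells you nothing about cleavage.

For the last run:

- Use a 4 to 20% gradient gel, which suits both sizes. A 12% gel also works, though the fusion may transfer less efficiently.
- Set a timer and stop with the dye about 1 cm from the bottom, with the 15 or 20 kDa marker still on the gel.
- Keep last week's transfer settings and sample preparation, and use a 0.2 µm membrane if you have one.
- Check with Ponceau before blocking, and probe the membrane uncut, since mCherry can give a smaller fragment near 20 kDa after boiling.

If you have spare positive control or any other mCherry lysate, rehearse with that before committing the embryo samples. Should it still show no band with the 25 kDa marker on the membrane, try fresh control and a shorter transfer. Keep today's membrane too, as it is still good for the fusion.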